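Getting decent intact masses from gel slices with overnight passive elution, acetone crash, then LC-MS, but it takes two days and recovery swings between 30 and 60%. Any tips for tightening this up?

I'd switch to crushed-gel extraction (PEPPI-MS) and methanol/chloroform/water precipitation, which gets you to LC-MS the same day. The scatter most likely comes from pellet loss or incomplete redissolving, followed by uneven elution.

1. Stain briefly with aqueous Coomassie and cut tightly. Avoid acid/methanol fixation, which traps protein.
2. Grind the slice in a low-bind tube with 250 µL of 0.1% SDS in 100 mM ammonium bicarbonate. Shake hard for 10 to 20 minutes and spin-filter.
3. Per 150 µL, mix in 600 µL methanol, 150 µL chloroform and 450 µL water. Spin for 5 minutes at 14,000 g and remove the upper layer, sparing the interface.
4. Add 450 µL methanol, spin, wash once more and air-dry briefly.
5. Dissolve in 10 µL ice-cold 80% formic acid and promptly dilute tenfold with cold water to limit formylation (+28 Da).

To locate the loss, run equivalent fractions of input, eluate and redissolved pellet from a standard on one gel. If elution is poor, extract twice, or try electroelution above roughly 60 kDa.

If you prefer acetone, add 20 to 100 mM NaCl before four volumes of solvent, since low salt makes precipitation erratic. A few minutes at room temperature then suffices. Neutralize the eluate first, because alkaline acetone can produce +98 Da adducts.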